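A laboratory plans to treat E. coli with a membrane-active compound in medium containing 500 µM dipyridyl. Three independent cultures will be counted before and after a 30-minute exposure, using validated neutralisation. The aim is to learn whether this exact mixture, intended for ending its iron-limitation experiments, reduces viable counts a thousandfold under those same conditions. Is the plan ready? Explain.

Model answer: Two treatments act together here, and their joint effect may differ from anything seen separately. Dipyridyl that is harmless alone can increase the radical signal, DNA damage and killing from a membrane-active compound. Findings vary among laboratories, so anyone reading failed rescue as evidence against radicals must check that the signal fell and cross-check anaerobically.

That error, however, requires an inference about mechanism. This laboratory asks only how well the mixture kills, and will use the same mixture that it tests. Any extra killing due to the chelator properly belongs in the result.

The plan is ready. Calculate log10(count before / count after) for each culture, and accept the treatment if the reduction is consistently at least 3.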